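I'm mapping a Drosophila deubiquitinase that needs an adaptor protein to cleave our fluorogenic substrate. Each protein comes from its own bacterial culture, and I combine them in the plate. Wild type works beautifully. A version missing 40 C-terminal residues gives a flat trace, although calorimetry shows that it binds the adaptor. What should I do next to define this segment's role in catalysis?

First co-express that truncation with the adaptor. The adaptor may prevent aggregation as the enzyme is made, and late addition may rescue only wild type, even though both bind. Purify both co-expressed complexes through an N-terminal enzyme tag, gel filter, and assay equal enzyme with saturating adaptor beside your mixtures. Normalize to wild type from the same route. If activity returns, the segment is unnecessary for catalysis. If an unaggregated complex stays inactive, it is probably required. Such rescue is sparsely documented, so let this comparison decide.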